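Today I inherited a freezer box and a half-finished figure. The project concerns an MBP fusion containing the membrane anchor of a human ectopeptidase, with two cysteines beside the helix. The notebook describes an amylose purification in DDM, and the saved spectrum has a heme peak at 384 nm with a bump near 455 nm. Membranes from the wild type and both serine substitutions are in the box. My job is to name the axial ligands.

Traces like this come from protein that has traded its bilayer for a micelle. During that exchange, the iron can lose a ligand without the protein losing heme. I could easily label this peak "one thiolate," but the bump might mean that some molecules still have two. Going straight to the mutants in DDM could hide the very change I need to see.

So I'll thaw the wild type first. Half goes into fresh 1% Triton X-100, dropping to 0.1% for washing and elution. Half goes into 2% DDM, dropping to 0.2%. Each gets its own buffer blank.

If either gives distinct bands near 370 and 450 nm, I'll prepare all three constructs together in that detergent. Collapse to a single band in a mutant would implicate its cysteine, even with the color intact. I'll also want coelution on gel filtration and electron paramagnetic resonance confirmation.

The precedent is slim, so I mustn't assume Triton will win. Both spectra belong in the figure, and neither tells me what happens in cells.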